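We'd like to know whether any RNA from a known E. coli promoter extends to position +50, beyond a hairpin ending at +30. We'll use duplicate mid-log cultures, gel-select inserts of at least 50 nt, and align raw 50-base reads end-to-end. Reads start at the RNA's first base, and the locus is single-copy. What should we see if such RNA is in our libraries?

Your alignment imposes a length requirement, and those silently discard small but real cases. Gels can pass plenty of short inserts, whose reads enter the 3′ adapter and go unmapped. That may well happen to molecules ending near your hairpin, and it would mislead anyone estimating total initiation.

To change your answer, though, the discarded reads would have to include the evidence you want. An insert running from +1 through +50 fills the read, leaving no room for adapter, while a shorter one couldn't demonstrate extension to +50 even if recovered. You should see full-length matches beginning at the promoter's start site and crossing the hairpin. Run the alignment as you describe.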